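Dear student,

A plant pathologist would naturally assume that a fungus which infects well without a gene doesn't need it. But grey mould lacking certain antioxidant genes does nearly as well as its parent on detached tomato leaves, and clearly worse on attached leaves of other plants. The tomato may simply fight back less, though that is untested.

A physiologist can be similarly misled by PIEZO1, a channel opened by force. One mutant shows no calcium response to the drug Yoda1 at rest, yet the drug greatly prolongs its currents during stretch. In both fields, an undemanding assay conceals something that another setting brings out. Keep that in mind for your project.

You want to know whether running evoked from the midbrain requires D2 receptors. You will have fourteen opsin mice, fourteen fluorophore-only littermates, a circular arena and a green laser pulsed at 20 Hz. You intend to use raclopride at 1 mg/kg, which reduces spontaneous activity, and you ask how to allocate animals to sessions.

Your experiment puts animals into two quite different states, and a blank result in one needn't hold in the other. An alert mouse corresponds to the tomato leaf or resting channel, and a drugged mouse to the tougher host or stretched membrane. The difference is that your hidden effect would be a nuisance, a reaction to light delivery, so it is your controls that need the challenge. Miss it, and blocked running could look drug-resistant.

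Indeed, raclopride can make mice without any opsin move more when the laser comes on. We know this from just one setup, and rousing by the flashes remains a conjecture. Give all twenty-eight mice both vehicle and drug, counterbalanced with a washout, and the same off, on, off sequence. Calculate light-on minus baseline distance per minute, and inspect the littermates first. Say that running survives only if the opsin mice's increase under raclopride reliably exceeds their littermates' increase under raclopride.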